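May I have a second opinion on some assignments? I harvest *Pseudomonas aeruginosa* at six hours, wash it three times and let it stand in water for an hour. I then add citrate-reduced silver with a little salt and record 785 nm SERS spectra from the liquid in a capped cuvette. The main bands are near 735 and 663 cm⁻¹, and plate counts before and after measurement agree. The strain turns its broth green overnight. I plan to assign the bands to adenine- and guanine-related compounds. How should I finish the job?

Your assignment is the sensible one. The time to worry about an unexpected pigment is when washed cells are dried with the colloid. Drying kills many of them and appears to release their contents, so pyocyanin can dominate even though the broth has been washed away. Your cells stay in liquid throughout, and their steady counts fit with that. You can use the ordinary reading, which is that washed bacteria standing in water shed purine breakdown products that bind strongly to silver.

1. Measure colloid with the same salt addition and no cells. This identifies citrate bands and other background.
2. Measure sterile medium and the filtered final wash, since medium components can resemble bacterial bands. Expect the wash to be much weaker than the sample.
3. Run adenine and guanine standards in the same cuvette, with the same colloid and salt. Include hypoxanthine and xanthine, because related purines have overlapping bands.
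4. Compare the whole pattern with those standards. If the weaker bands agree as well, assign 735 cm⁻¹ as adenine-related and 663 cm⁻¹ as guanine-related. Keep the word "related" unless you can distinguish the individual compounds.
5. Use one cell density throughout, such as OD 0.3, because loading can alter relative band heights. Keep the hour in water and the delay after adding salt constant too, as both purine release and aggregation change with time.
6. Record triplicates from cultures grown on three separate days, and show the mean spectrum with its spread.

In your methods, state the harvest time, density and standing time, and say that the spectra came from suspensions. The overnight colour shows that the strain can make pigment, but it gives you no reason to reassign these bands. You need no extra growth-phase series or drying comparison to support this result.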